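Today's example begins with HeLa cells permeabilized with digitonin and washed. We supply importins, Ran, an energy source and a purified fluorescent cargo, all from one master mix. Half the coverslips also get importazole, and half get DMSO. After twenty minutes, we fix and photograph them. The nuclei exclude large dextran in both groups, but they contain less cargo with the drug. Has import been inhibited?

Before answering, ask where the cargo comes from. When living cells make it from a recently transfected plasmid, importazole can lower its overall level in as little as three hours. Nucleus and cytosol may then fade together, and you need a non-nuclear protein with the same tag to judge whether the nuclear loss goes beyond the general one. That effect appears in some systems and not others, so you would check both proteins in whole lysates.

Our cargo, however, came out of a tube. Every coverslip received the same amount, and nothing depends on the cells continuing to make it. An expression control would have nothing to correct.

We therefore analyze these images in the ordinary way. Outline the nuclei, subtract background, and divide mean nuclear fluorescence with drug by that with DMSO. Repeat with independent preparations. The dextran tells us that the envelopes are intact, so a reproducible decrease means that import was inhibited, which supports a role for importin β1 in carrying this cargo.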